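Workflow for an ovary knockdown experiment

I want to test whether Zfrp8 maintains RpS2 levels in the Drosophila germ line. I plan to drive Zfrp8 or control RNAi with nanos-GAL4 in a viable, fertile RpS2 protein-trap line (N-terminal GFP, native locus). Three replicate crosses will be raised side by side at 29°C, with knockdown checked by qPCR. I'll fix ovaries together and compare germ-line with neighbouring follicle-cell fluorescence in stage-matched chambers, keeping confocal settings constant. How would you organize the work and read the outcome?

The fluorescence reports the local concentration of GFP-RpS2 made from the native locus, so its production does not depend on GAL4. Because nanos-GAL4 acts in the germ line, neighbouring follicle cells provide a reference exposed to the same fixation and mounting. If Zfrp8 had no role in maintaining RpS2, the germ-line-to-follicle ratio should be the same with either hairpin.

The tag could alter RpS2 production or stability. However, a constant tag effect occurs in both groups and cancels. To mislead, GFP would have to create or abolish a dependence on Zfrp8. Native regulation and the line's viability and fertility make that unlikely, particularly if homozygotes are healthy, since oogenesis is sensitive to RpS2 function. A second concern is that yolk autofluorescence could conceal a loss, while degenerating chambers could mimic one. Both should be small in intact, previtellogenic chambers with normal nuclei.

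The work can proceed as planned. Set up the three crosses with equal trap copy number and a control hairpin that does not target GFP. Dissect young, age-matched females, reserving some ovaries for qPCR and fixing the rest together with a DNA counterstain. Somatic RNA will make whole-ovary qPCR understate the germ-line knockdown. Image matched stages at similar depths without saturation, measure nurse-cell cytoplasm and nucleoli separately, subtract background, and divide each by the corresponding follicle-cell signal.

A lower ratio with steady follicle-cell fluorescence supports the conclusion that Zfrp8 maintains germ-line RpS2 levels, directly or indirectly. Cytoplasmic loss with preserved nucleolar signal points towards subunit export or cytoplasmic stability, whereas loss from both suggests reduced production or overall stability. An unchanged ratio despite effective knockdown argues against a substantial requirement at those stages and that degree of depletion.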